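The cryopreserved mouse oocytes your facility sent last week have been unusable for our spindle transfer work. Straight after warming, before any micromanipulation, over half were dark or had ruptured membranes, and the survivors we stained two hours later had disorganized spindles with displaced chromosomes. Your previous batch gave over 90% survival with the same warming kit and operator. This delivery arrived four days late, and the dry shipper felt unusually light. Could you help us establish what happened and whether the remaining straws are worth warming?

I'm sorry this batch has cost you an experiment. Most likely the shipper ran out of nitrogen during the delay. Vitrified oocytes can form damaging ice once they warm above roughly minus 130°C, even while everything still looks frozen. That fits the light shipper and immediate lysis, and ordinary spindle disruption should largely recover within two hours. A poor vitrification run is the next possibility, with deteriorated warming solutions less likely.

Please keep the remaining straws under liquid nitrogen, although recooling won't reverse any damage. If you haven't refilled the shipper, weigh it now and photograph any damage. Send us that weight, the straw IDs, any temperature log, and when the straws went into storage. We can compare these with its empty weight and rated holding time, and test any retained straws from that batch. Good survival here would point to transit, while poor survival would point to our freezing.

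I wouldn't use the remainder for spindle transfer, even as cytoplasts. If the log confirms warming, write them off. Otherwise, warm one straw, ideally beside one from the previous batch, and only reconsider if survival approaches your usual 90% with normal spindles. If both fail, replace the warming solutions.

Let's plan on a replacement in a fully charged, logged shipper. Please keep the packaging and tracking record, as courier claim deadlines can be short.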